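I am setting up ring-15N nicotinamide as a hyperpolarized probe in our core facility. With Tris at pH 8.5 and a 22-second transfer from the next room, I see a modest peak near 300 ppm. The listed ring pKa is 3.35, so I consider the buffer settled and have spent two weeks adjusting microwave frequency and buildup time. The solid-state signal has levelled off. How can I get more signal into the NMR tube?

Your largest remaining gain probably lies in the buffer. The pKa suggests that nothing should change above pH 8.5, yet T1 can nearly double on going to pH 13. Proton exchange at the ring nitrogen may be responsible, though that is unproven.

Make up 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH in ordinary water, and adjust to pH 13. Measure the pH after dissolution too, aiming for 12–13. Leave the stock concentrate free of base, which would hydrolyze it.

Move the sample while it is alkaline and acquire without neutralizing. It survives this way with no transfer magnet or protective additive. Resist deuterating the solvent, because D2O shortens T1 and lowers polarization in base, and offers no rescue at neutral pH.

Not every laboratory finds the same behavior, so repeat dissolutions at pH 8.5, 11 and 13 with a fixed transfer time. Choose the pH by the signal that arrives. For lifetimes, correct the observed decay for flip angle α and repetition time TR using 1/T1 = 1/T1obs + ln(cos α)/TR.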